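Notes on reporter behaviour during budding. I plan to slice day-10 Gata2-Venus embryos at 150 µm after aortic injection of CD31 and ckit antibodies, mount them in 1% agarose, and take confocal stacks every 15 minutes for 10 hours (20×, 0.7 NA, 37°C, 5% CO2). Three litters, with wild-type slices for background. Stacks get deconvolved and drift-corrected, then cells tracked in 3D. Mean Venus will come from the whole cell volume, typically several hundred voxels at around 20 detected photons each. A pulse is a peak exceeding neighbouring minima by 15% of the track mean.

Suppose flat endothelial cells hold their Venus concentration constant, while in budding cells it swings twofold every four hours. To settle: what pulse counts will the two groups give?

Flat endothelial cells should give essentially zero pulses, and budding cells about two per full 10-hour track, occasionally three, depending on where in the cycle recording starts.

Could imaging noise push a constant cell over the threshold? Taking 400 voxels at 20 photons each gives about 8,000 photons per measurement, so shot noise is roughly 1%. Over 41 frames, the gap between the highest and lowest readings from that source would be around 5%. Even doubling it to allow for detector noise and segmentation jitter leaves it short of 15%. Drift is corrected, and gradual bleaching produces a decline, which has no peak with a minimum on either side.

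A twofold swing, by contrast, spans about 67% of the track mean, more than four times the threshold. Sampling every 15 minutes gives 16 points per cycle, so the peaks will be well resolved. Ten hours covers 2.5 cycles, and a peak near either end may go uncounted because it lacks a flanking minimum. The pulse criterion will separate the groups cleanly as planned.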